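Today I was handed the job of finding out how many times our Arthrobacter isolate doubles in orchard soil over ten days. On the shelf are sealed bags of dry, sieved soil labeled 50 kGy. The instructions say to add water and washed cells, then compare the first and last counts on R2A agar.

My first instinct was to trust that dose, but drying makes cells harder to kill with radiation. A few surviving Deinococcus could multiply after wetting, and R2A would grow them too. I cannot tell how likely that is, so I will incubate and plate some moistened soil first, then autoclave and retest if anything appears. I also need matching uninoculated jars plated through day ten, with plates held a week or longer, and strain-specific PCR on each colony type. Blank controls and confirmed identities will let me report log2(final count/initial count).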